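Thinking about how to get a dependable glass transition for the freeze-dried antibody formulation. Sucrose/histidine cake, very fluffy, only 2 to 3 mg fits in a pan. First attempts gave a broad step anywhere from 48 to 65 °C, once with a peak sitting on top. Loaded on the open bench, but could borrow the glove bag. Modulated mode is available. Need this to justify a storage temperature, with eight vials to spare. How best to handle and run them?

Moisture picked up on the bench is the likeliest cause of the scatter, so borrow the glove bag. The cake absorbs water within minutes, and each extra percent can lower Tg by roughly 5 to 10 °C. The peak is probably enthalpy relaxation, which modulation will separate out.

1. Purge the bag with dry nitrogen to below about 5% relative humidity, with tools, press and preweighed hermetic pans inside. Open vials only there, once they are at room temperature.

2. Gently crush the cake and tamp it into the pan with a flat rod. Aim for 5 to 10 mg, since more mass and better contact give a clearer step. Seal inside the bag, weigh outside and run promptly. Don't pierce the lid, or the sample will dry during the scan.

3. With temperature and heat capacity calibrated, run from 0 to 120 °C at 2 °C/min, modulating by ±0.5 °C every 60 seconds. Report onset and midpoint from the first heat's reversing signal. Reweigh afterward to check for leaks.

4. Use one vial to practise, then three for duplicate pans, with Karl Fischer moisture measured on the remainder of each at the same time. Keep four in reserve.

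Duplicates should agree within about 2 °C. If they don't, suspect handling or seals. If vials differ and Tg falls as moisture rises, the variation is probably in the product.

If the step is still faint, as it can be in protein-rich cakes, try a fresh pan at 10 to 20 °C/min. Heat just past the transition, cool and reheat to remove the relaxation peak, and report this as a second-heat value.

For storage, stay at least 20 °C below the lowest onset, and ideally nearer 50 °C below, where mobility is very low. Allow for end-of-shelf-life moisture, since stoppers release water. Tg supports the choice, but you will still need stability data on aggregation and potency.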